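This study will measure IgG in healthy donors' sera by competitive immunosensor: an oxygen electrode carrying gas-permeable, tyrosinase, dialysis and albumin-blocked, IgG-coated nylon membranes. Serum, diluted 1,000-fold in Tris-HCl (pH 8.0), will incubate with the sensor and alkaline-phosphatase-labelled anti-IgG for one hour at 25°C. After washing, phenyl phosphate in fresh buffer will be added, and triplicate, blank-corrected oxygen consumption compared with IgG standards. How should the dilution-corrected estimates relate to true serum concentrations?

It helps to follow the molecules through your assay. Serum IgG, at roughly 7–16 mg/mL, is diluted to 7–16 μg/mL and spends an hour at pH 8 and 25°C, conditions in which it stays folded and recognizable. The labelled antibody meets either this IgG or the immobilized IgG, so more serum IgG leaves less phosphatase on the membrane. During washing, the bound antibody should mostly stay put. Its phosphatase then releases phenol, which crosses the dialysis membrane to tyrosinase and is oxidized, consuming oxygen.

One concern is that serum brings its own alkaline phosphatase, along with small reducing compounds such as ascorbate. These arrive diluted a thousandfold, face a blocked surface, and are washed away before substrate appears. They would have to remain in amounts rivalling the bound label to matter, which is very unlikely.

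Another is whether tyrosinase is still active after the wait. It sits in mild buffer, shielded from serum proteins by the dialysis membrane, with essentially nothing to oxidize. Its main hazard is inactivation during turnover, which is confined to the readout. Any modest loss is shared by the standards, and rereading a standard through the run would reveal drift.

You should therefore expect oxygen consumption to fall as IgG rises, and the dilution-corrected estimates to agree with true serum concentrations within ordinary assay error, with no substantial systematic bias. Use human IgG standards that bracket the diluted samples on the sloping part of the curve.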